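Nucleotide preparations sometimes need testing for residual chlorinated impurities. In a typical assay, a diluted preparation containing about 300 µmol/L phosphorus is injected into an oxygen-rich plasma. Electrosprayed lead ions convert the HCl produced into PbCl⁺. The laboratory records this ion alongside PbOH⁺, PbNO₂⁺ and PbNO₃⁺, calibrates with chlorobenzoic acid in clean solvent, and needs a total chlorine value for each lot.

Measure the chlorine response in the matrix itself. Add a fixed amount of standard to increasing concentrations of nucleotide, subtract the unspiked signals, and divide by the clean standard's net response. This gives the retained response, S. Divide each lot's blank-corrected result by the S for its phosphorus level.

The surviving fraction of reagent ions, f, is a poor substitute, because their loss is roughly triple that of the analyte signal. Phosphoric acid from the plasma turns them into PbH₂PO₄⁺, which is thought to remain a working, if weaker, reagent for HCl. Dividing by f could therefore fail an acceptable lot. For rough interpolation only, fit S ≈ f + α(1 − f) on your own instrument, with α representing the new ions' relative reactivity.

Such resilience requires a chloride-selective metal. A useful sign is a first aqueous chloride formation constant with log K above 1 and above the nitrate value.

The behavior is unverified in complex samples or beyond about 500 µmol/L phosphorus, so check recovery with independent spikes. Monitor the lead electrolyte for chloride as well.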